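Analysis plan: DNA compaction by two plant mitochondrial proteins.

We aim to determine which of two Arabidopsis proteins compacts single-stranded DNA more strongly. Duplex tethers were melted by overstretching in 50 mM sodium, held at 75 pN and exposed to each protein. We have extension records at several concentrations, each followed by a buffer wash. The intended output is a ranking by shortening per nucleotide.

The ranking will come from true single strands. Melted duplex usually retains its slack complement, and a protein that couples the strands makes them share the load, so each stretches less. Ranking the existing amplitudes could therefore rank bridging ability.

1. We will fit bare single-stranded DNA in our buffer to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), with kT = 4.11 pN·nm. Starting values will be contour length L = 0.565 nm/nt, persistence length p = 0.72 nm and stretch modulus S = 800 pN.

2. We will compare each amplitude with x(75) − x(37.5), about 0.05 nm/nt. This prediction for complete coupling assumes peeled DNA with one strand initially taut. A match will make coupling the leading explanation, while a smaller value may reflect partial coupling. Neither will be converted into length absorbed per protein.

3. For the decisive measurement, we will attach both beads to one strand and digest the other with exonuclease. After confirming that the bare tether follows the model, we will repeat binding at 75 pN in the same buffer.

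4. We will obtain koff from washout and kon = (kobs − koff)/c from the observed binding rate at concentration c. Occupancy is c/(c + koff/kon). Shortening that disappears despite high occupancy will be attributed to the second strand. If binding is irreversible, we will try an oligomerization-deficient mutant. Matching rates between substrates will not validate amplitudes.

5. We will compare the proteins on single strands at several forces, since tension suppresses compaction. Rapid release curves after equilibration at high force will separate contour length from persistence length. Below about 10 pN, we will allow for lengthening as secondary structure is disrupted.

Neither protein is known to bridge strands. Any coupling will be reported as an inference, because these measurements do not observe it directly.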